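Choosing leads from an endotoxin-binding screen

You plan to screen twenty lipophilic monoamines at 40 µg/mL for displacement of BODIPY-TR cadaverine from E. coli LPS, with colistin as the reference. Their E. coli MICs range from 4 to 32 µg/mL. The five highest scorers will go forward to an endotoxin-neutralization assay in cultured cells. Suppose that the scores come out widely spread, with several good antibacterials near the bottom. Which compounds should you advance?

Each score arises from probe leaving LPS and becoming brighter, together with anything that lowers its signal. For monocationic α-hydrazido acid amphiphiles, the response grows up to about the MIC and then shrinks, by different amounts for close analogues. Other monoamines may or may not follow suit, but your dose reaches ten times some MICs, so check before discarding low scorers.

1. Retest each compound in twofold steps from one eighth to four times its MIC, with and without LPS. Do this even for doses below its critical micelle concentration.
2. Keep the full range where the LPS curve rises or plateaus and the LPS-free readings are flat.
3. Where only the LPS curve falls, keep the doses below its peak. Where both fall, reduce the doses or use a different binding assay.
4. If material is short, begin with one eighth, one quarter, one half and one times the MIC, and examine each curve.

Record falling points without fitting them. Advance the five compounds that respond most strongly at matched molar concentrations on their rising curves.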